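In online colour-singleton search with one frequent distractor location and roughly 400 trials, learned suppression is robust for the group but unreliable for individuals. Correlating the usual score with another ability can therefore yield an uninformative null, or an association resting on a few people.

Suppression S is response time with rare-location distractors minus that with frequent-location distractors. Capture C is rare-location minus distractor-absent response time. In this task, removing bivariate outliers cuts suppression's split-half reliability by about two thirds and leaves two-month retest reliability near zero, with the frequent location usually changed. Capture's reliability also falls, and accuracy scores are no remedy.

Expect S and C to correlate around .6 when calculated from the same trials. People who suffer more capture may have more to suppress, in which case an association with S could reflect distractibility. However, both scores contain the same rare-location mean, so shared noise necessarily contributes and could explain much of the overlap.

The plain difference remains right for asking whether a group learned suppression. Prediction alone needs no adjustment for capture, but poor reliability still limits it. For interpreting individual differences, the following precautions are cheap enough to take in similar tasks too.

Estimate the reliability of S, C and your outcome Y. One way is to use 5,000 random splits, corrected with 2r/(1+r), and flag outliers by applying the minimum covariance determinant to odd-trial and even-trial scores. Report reliability with and without outliers, since extreme scores can be genuine. Expected correlations are capped at √(reliability of S × reliability of Y). If that ceiling is too low to detect, improve the measure first. More trials are the first thing to try, though their benefit here is not established.

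If reliability is adequate, calculate S and C from disjoint halves of the rare-location trials, which removes their shared trial noise. Halving makes both scores noisier and can hide real overlap, so even if they barely correlate, report both the raw correlation with Y and the partial correlation from those disjoint scores:

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

An association that survives is not necessarily due to learning, since noisy capture scores give only an incomplete adjustment.

Keep distractor-absent trials so that you can measure capture separately, and estimate reliability with and without outliers before interpreting any correlation with suppression.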